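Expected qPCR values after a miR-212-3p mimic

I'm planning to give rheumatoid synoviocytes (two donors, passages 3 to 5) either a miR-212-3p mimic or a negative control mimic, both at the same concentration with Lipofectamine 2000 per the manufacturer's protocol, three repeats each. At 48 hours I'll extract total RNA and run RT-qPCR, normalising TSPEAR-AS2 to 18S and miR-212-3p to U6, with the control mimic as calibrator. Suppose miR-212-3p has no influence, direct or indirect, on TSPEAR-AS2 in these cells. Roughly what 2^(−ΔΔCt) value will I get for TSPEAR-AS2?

I start with what differs between the sample and its calibrator. Both receive the same lipid and the same concentration of RNA duplex for 48 hours, so the intended difference is just the mimic's sequence.

Could Lipofectamine itself shift TSPEAR-AS2? It can stress synoviocytes and alter transcription, but the control mimic cells get the same exposure. Even a twofold shift would divide out, provided each donor and passage is compared with its own control. It would matter if the calibrator were untransfected cells, which it isn't.

I also wonder whether 18S really cancels. The mimic might slow growth, but with equal RNA input, 18S should remain nearly constant because ribosomal RNA makes up most of that input. A false twofold change would need a full cycle of differential shift, which seems unlikely. Mimic trapped in endosomes can inflate the miR-212-3p reading, but that reading and U6 never enter the TSPEAR-AS2 calculation.

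So I expect a ΔΔCt near zero and a 2^(−ΔΔCt) of about 1 for TSPEAR-AS2. Individual repeats might fall roughly between 0.7 and 1.4, or somewhat wider if the transcript is scarce, with no consistent direction, even though measured miR-212-3p rises enormously.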